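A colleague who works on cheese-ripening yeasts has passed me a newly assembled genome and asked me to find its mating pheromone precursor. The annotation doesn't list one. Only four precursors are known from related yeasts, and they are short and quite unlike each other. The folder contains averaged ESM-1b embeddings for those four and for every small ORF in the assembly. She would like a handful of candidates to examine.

Each embedding is an average of residue vectors, with a magnitude as well as a direction. Cosine keeps only direction, which may be why it can overlook distant relatives in a whole genome, however many queries I try. So I'll skip normalization and order the ORFs by Manhattan distance, Σ|queryᵢ − ORFᵢ|, nearest first. Reports from other groups are mixed, and yeast pheromones may behave differently from microcins. I'll first see whether my four precursors retrieve each other in the top five amid all these ORFs, discounting self-hits, and let that settle the metric.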